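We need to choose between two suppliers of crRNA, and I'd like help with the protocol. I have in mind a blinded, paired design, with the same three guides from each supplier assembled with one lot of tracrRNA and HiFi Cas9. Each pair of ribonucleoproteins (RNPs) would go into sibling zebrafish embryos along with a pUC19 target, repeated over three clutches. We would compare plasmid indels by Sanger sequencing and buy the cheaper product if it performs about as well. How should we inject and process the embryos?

Spin the nuclei through a sucrose cushion before extracting DNA from any sample. Whole zebrafish embryos yield too little detectable plasmid editing, so both products could read near background and seem equivalent. Pairing and blinding will not recover that signal. I am relying on experience at the bench here, as opposed to a documented comparison of preps. The probable cause is that unedited cytoplasmic plasmid is amplified along with the edited nuclear copies.

Treat both arms identically.

1. At the one-cell stage, put 10 pg of plasmid into the cytoplasm and then 3 fmol of RNP into the yolk. That is double the 1.5 fmol used for ranking guides on genomic targets.
2. Keep the embryos at 28°C for 24 hours. Dechorionate 20 for each guide, supplier and clutch.
3. Give each pool three 1 ml washes in ice-cold 125 mM NaCl, 5 mM MgCl2, 100 mM glycine and 20 mM HEPES pH 7.6.
4. Homogenize on ice in 20 μl of that buffer, and centrifuge for 8 minutes at 10,000×g and 4°C.
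5. Take up the pellet in 200 μl of ice-cold buffer and lay 200 μl of ice-cold 1 M sucrose in PBS beneath it. Centrifuge for 8 minutes at 5,000×g and 4°C. Take the pellet through this step a second time.
6. Add lysis solution (10 mM Tris-HCl pH 8, 0.1 mM EDTA, 0.2% Triton X-100, 200 μg/ml proteinase K) to 0.05 embryo/μl, which is 400 μl per pool. Hold at 55°C for 2–3 hours and at 95°C for 10 minutes.
7. Use backbone primers to amplify roughly 600 bp spanning the site, then sequence and score by TIDE.

The assay ranks activity roughly, so look for sizable differences that recur across clutches. Buy the cheaper crRNA if its nuclear samples show clear editing close to that of their partners.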